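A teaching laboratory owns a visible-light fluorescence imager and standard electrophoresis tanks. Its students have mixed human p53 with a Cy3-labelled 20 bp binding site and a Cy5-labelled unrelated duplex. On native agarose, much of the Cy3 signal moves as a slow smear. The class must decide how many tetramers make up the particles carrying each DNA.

**Which experiment would settle this?**

The smear cannot be sized, because native migration also reflects charge and shape. Treat the mixture with 0.025% fresh glutaraldehyde for 20 minutes, add SDS buffer without heat, and resolve it on a 4–12% MOPS gel at 4°C. Record both dyes, stain the protein, and align the pictures.

**Glutaraldehyde crosslinks protein well and duplex DNA poorly. Will all the fluorescence therefore run at the front?**

No. Some duplex remains with lightly fixed p53 during the run, although whether it is attached or trapped is unknown. Expect fluorescence at about 260 kDa for one tetramer, with further bands 200–250 kDa apart for two and three. As these dyes differ from the usual infrared labels, verify retention with fixed, unfixed and probe-only samples.

**What can the class conclude from a fluorescent band?**

Its position estimates the number of tetramers, and its colour identifies the DNA carried. Either duplex can label single tetramers, so specificity rests on competition and the higher bands. Brightness gives neither affinity nor absolute DNA stoichiometry.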